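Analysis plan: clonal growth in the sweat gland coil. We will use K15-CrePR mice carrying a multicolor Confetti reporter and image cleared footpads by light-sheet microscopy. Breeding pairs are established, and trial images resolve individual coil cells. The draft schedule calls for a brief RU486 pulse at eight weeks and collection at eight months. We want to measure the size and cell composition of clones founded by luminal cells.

Induction will move to postnatal days 5–9 (P5–P9), with daily RU486 at a dose piloted for pups. Collection will remain at eight months, without further dosing. K15 activity appears to broaden as glands mature, so even a two-day adult pulse marks myoepithelial founders. Color helps separate clones but cannot identify their layer of origin.

Baseline pads will be collected at P22 and stained for K8 and smooth muscle actin. For each mouse, we will use confocal stacks to divide labeled myoepithelial cells by all labeled coil cells. Clonal analysis requires a value near zero and luminal labeling clearly above vehicle controls. Failing that, we will lower the early dose or validate another driver.

At the endpoint, coil, duct and epidermis will be scored separately. Myoepithelial labeling will suggest a fate change only if it exceeds what baseline contamination and leak in separately housed, age-matched vehicle litters could explain.

Because findings differ among laboratories and may depend on the reporter, we will check the age effect with an adult-induced Confetti pilot, expecting label in both layers.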